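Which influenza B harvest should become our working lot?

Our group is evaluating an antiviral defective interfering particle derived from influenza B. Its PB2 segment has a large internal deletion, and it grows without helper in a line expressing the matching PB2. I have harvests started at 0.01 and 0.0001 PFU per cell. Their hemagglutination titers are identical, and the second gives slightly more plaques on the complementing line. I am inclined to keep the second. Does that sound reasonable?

I would not choose on those numbers. Your line relieves the particles of any need for their PB2 segment, so plaques and hemagglutination can come from particles that have lost the very RNA you want. When cells are infected singly, such particles breed true, whereas a shared infection can give the segment back. The more dilute start allows more rounds of single infection and could cost you over tenfold in suppression.

That explanation is inferred from bulk RNA for a single influenza A construct, so test whether it holds for B as follows.

First, produce a series at 0.1, 0.01, 0.001 and 0.0001. Follow the plaque titers and collect each culture at its own maximum, so that decay does not distort the comparison.

Second, extract RNA from released particles. Use RT-qPCR with one primer bridging the deletion to count DI copies, and also count two essential segments, such as NP and NS.

Third, divide the DI count by the average of those two. If NP and NS agree but the ratio sinks at lower inocula, the segment is probably being lost. Repeat the measurements, since scatter of 40–50% is possible in qPCR and plaque assays. Your slight plaque advantage may be noise.

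Fourth, amplify all eight segments by RT-PCR to catch fresh deletions. Seeing only the expected bands does not establish how many particles carry the DI RNA.

Fifth, and most important, add equal volumes of each harvest to non-complementing cells with influenza B challenge virus at 0.01 PFU per cell, alongside a challenge-only control. A high challenge dose can flatten the differences. Titrate the output by plaques on non-complementing cells, because hemagglutination would include defective offspring.

Finally, keep the harvest that reduces infectious output most, checking that RNA and titer together support it. The most RNA-rich harvest need not win. Requalify after any change of seed or culture size.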